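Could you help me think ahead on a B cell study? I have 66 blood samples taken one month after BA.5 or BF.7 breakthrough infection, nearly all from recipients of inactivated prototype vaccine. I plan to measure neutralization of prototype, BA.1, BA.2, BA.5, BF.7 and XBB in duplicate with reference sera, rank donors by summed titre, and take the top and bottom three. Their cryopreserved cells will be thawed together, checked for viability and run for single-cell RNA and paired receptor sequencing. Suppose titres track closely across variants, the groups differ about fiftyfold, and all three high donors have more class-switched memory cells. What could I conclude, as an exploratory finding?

Your titre begins as antibody secreted by plasma cells, which mostly stay in tissues, whereas your sequencing samples circulating B cells of every specificity. The two measurements therefore describe related but different populations. Along the way, the summed titre is dominated by whichever variants give the largest numbers, so including unencountered ones such as XBB could alter the ranking. That would require donors to rank quite differently across variants. With closely tracking titres and a fiftyfold gap, you might swap neighbours, but hardly high for low.

The cells then pass through freezing, thawing and capture, where fragile plasmablasts are preferentially lost. Memory and naive cells generally survive well, and few infection-induced plasmablasts remain at one month. Given comparable viability, selective loss is unlikely to put all three high donors ahead. Paired receptor sequences will also confirm switching directly.

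Donor history deserves a look, because selecting extremes could concentrate your few differently vaccinated or unvaccinated people in one group. That would change the explanation for the association, and six records will settle it.

You could reasonably conclude that, among these selected donors, strong cross-variant neutralization one month after infection accompanies a larger share of circulating class-switched memory B cells. Report each donor's value with age and vaccination history. The finding would not show that those cells are spike-specific or produced the titres, so spike-probe staining or expressing receptors from expanded clones is the natural follow-up.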